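When does a positive test vouch for a particular part? A fragment of the protein Alix grips the viral protein Gag at two sites. A mutation can destroy one grip while the pair still purify together, held by the other.

Similarly, two proteases trim the cell-surface protein annexin A2 to almost the same size. Inhibit either, and a blot still shows a shortened band, making that enzyme seem irrelevant. Each test pools two contributions.

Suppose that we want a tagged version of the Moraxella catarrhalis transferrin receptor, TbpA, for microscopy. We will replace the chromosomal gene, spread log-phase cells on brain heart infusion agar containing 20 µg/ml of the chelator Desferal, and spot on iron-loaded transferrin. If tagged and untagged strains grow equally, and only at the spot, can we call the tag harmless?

A patch of growth records no history of how it was fed, and such endpoints survive damage to one route whenever another suffices. Here the spare grip, or second protease, is probably capture of iron shed by transferrin, involving the transporter CopB. A ruined receptor would pass.

Bare surrounding agar proves nothing about receptor dependence: at this concentration, even a TbpA deletion grows normally. Titrate Desferal from 10 to 50 µg/ml, and keep concentrations where the deletion fails but wild type thrives, typically 30–50. Judge the tag at both ends, remembering that at 40–50 even losing an accessory gene can abolish growth.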